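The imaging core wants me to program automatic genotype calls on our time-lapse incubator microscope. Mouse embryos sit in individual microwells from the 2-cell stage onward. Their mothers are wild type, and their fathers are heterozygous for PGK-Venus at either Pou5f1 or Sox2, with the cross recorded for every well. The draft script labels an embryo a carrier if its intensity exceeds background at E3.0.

I need a separate calling window for each locus. PGK reporters can brighten when their host genes become strongly active in the embryo, around eight cells for Pou5f1 but only in blastocysts for Sox2. A shared E3.0 cutoff would probably label most Sox2 carriers wild type.

I will provisionally call Pou5f1 wells at the morula stage and Sox2 wells at about E4.5, leaving earlier dark frames undetermined. Since support for these windows is only qualitative, I will genotype the first run and confirm that about half of each cross scores positive.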